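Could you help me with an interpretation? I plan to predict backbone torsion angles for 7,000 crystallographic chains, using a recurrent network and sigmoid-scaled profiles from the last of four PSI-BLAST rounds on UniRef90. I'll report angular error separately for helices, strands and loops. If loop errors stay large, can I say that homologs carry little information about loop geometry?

You would be judging a local property from a pool that has been repeatedly broadened. As less similar members join an average, the details on which they disagree tend to fade. Here the newcomers are remote homologs, whose loops often differ from your query's. They probably weaken the signal from close relatives, so you could declare information absent after averaging it away.

In secondary structure prediction, rounds 1 and 2 together can outperform round 3 by a point or two, with further decline afterwards. That finding varies between labs, and its extension to angles is my suspicion.

Before making your claim, save each round's profile. Train on each alone and on the first two concatenated. Try raw log-odds too, as they may do slightly better than the sigmoid. Compare validation loop errors over several seeds, bootstrapping by chain. If late rounds are hiding information, the early inputs should lower those errors.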